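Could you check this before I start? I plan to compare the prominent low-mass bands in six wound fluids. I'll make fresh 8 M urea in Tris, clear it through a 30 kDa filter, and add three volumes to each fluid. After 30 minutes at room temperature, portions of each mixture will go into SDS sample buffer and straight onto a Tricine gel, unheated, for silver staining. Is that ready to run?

Most people would ask about urea carbamylating the peptides, but yours is fresh and never heated, so that should be negligible.

Urea, wound fluid and a filter do bring a recovery problem to mind. Whenever a sample is divided and only one portion examined, target caught in the other portion goes uncounted. Wound fluid ultrafiltered in urea alone gives misleadingly few bands, probably because peptides stay with retained proteins or the membrane.

That requires the sample to meet the filter, however, and only your buffer does. The fluid enters the gel unfractionated, so there is no retained portion in which peptides could be stranded.

Go ahead as written. You need no extraction additive or recovery comparison. Load equal amounts on a 10–20% Tricine gel, about 1 µL of original fluid per lane, include a low-mass ladder, and develop all six lanes together.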